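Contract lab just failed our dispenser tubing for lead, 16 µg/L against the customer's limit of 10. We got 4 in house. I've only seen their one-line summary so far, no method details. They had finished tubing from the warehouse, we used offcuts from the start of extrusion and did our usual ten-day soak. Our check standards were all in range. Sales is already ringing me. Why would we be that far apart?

My best bet is that the two labs ran different tests, though I can't confirm that without their method. Good check standards only verify your measurement, so both numbers could be right.

1. The extraction may differ. More acid, heat or tubing area per litre can easily give a fourfold gap. So can the liquid: some elastomers release far more lead into 50% ethanol than into 3% acetic acid, and others do the reverse. If your soak includes water changes, you may also discard the early lead release. Repeat under the customer's specified conditions. For elastomer tubing carrying dairy or alcoholic drinks, test both liquids and judge by the higher result.
2. The tubing may differ. Startup offcuts can miss lead from later regrind, pigment, printing or brass fittings. Test finished tubing from their lot, with and without any fittings.
3. One lab may have contamination, losses or a calculation error. Compare procedural blanks, spike recoveries and dilution factors.

Ask today for their lot number, liquid, time, temperature, rinsing, area to volume ratio, any normalisation and QC results. Swap retained extracts too, which is the quickest check. If you disagree on the same liquid, the problem is analytical. If you agree, soak offcuts and warehouse tubing in triplicate under both methods to separate material from procedure. Use a third accredited lab if that doesn't settle it.

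Tell Sales: "The lot is on hold while we compare methods and retest finished stock. Our result was on offcuts, so it doesn't overturn the failure." Allow about two weeks if the full soak needs repeating.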